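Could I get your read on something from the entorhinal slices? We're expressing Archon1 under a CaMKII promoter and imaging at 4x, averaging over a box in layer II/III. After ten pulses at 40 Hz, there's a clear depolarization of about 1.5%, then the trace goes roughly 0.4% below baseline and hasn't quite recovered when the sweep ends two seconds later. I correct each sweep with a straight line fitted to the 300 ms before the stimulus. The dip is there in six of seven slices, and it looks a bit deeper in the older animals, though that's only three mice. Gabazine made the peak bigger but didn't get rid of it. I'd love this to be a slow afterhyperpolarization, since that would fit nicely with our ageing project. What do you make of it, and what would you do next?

It could be a slow afterhyperpolarization (AHP), since the duration fits, but I'd suspect the baseline correction first. Archon1 is photostable in laser-lit single cells, but under a lamp or LED a tissue average can fade by several percent per sweep, possibly because the sensor is weakly excited and fading autofluorescence contributes. A line fitted to 300 ms and extrapolated over two seconds can easily be wrong by 0.4%. Ordinary slowing bleaching would push the corrected trace upward, but an early rise in fluorescence after the light comes on could produce your dip.

Start by interleaving stimulated and unstimulated sweeps with identical illumination, and apply your correction to both. If the blanks dip too, the correction is at fault. Either way, switch to subtracting averaged blanks, with one to two seconds of baseline, 10 to 15 seconds after the train, and at least 30 seconds between trains. Check that this flattens independent blanks, and trust the dip only if it clearly exceeds what remains.

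If the dip survives, these are the candidates:

- GABA-B inhibition is readily recruited by 40 Hz trains and is untouched by gabazine. Try 1 to 2 µM CGP 55845 first.
- A slow AHP should grow with spike number and persist in CGP. The classical calcium-dependent form is suppressed by about 10 µM noradrenaline or isoprenaline, while a component lasting tens of seconds suggests the sodium pump.
- An intrinsic optical signal, from activity-dependent changes in scattering, can be this large and slow. Look for it in a non-expressing slice, or in your construct's GFP channel if it has one. It also vanishes in TTX, so that drug won't settle the question.

The most decisive experiment is to patch an expressing cell inside your box while imaging. If cells repeatedly show no matching hyperpolarization, the dip is probably optical. If they do show one, evoke ten spikes by current injection with synaptic transmission blocked to see whether it is intrinsic. Use a potassium methylsulfate internal with little or no EGTA to preserve the slow AHP.

I wouldn't read anything into age from three mice, especially as expression and autofluorescence both alter the fractional change. For that comparison, match expression time and spike count, measure background brightness and drift in non-expressing slices at each age, and treat the mouse as the unit.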